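When is a passenger mistaken for part of the vehicle? The light-capturing complexes of photosynthesis can emerge from purification with stray pigment clinging to them. A spectrometer adds this to the pigment built inside, so contamination can resemble a mutation's effect. Instruments that cannot distinguish nearby from incorporated overstate what belongs.

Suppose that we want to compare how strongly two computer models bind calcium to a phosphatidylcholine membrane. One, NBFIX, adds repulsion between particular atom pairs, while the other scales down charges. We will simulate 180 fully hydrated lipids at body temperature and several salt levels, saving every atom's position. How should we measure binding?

Here too, the thing of interest is mixed with its surroundings, so a coarse measure will sweep up passengers. Water penetrates among the lipid heads, carrying unattached ions, our stray pigment, to the same depth as attached ones. The obvious graph, calcium against depth, can make the models look alike even though NBFIX binds far less.

Measure touching instead, which in a computer requires no further purification. Count each ion lying within 0.325 nanometres of any phosphate or carbonyl oxygen. If the membrane contains the lipid phosphatidylserine, include its carboxylate oxygens, and be prepared for the ranking to change. Average over time, divide by the number of lipids, and plot against the calcium concentration remaining far from the membrane.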